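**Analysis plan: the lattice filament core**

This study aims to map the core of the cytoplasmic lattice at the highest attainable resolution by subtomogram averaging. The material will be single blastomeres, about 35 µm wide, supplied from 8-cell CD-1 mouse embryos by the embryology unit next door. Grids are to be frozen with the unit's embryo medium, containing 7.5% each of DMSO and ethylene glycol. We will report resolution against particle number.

These cells are already isolated, so the embryo medium supplies roughly triple the cryoprotectant they need, an excess invisible to ice checks. Blastomeres vitrify dependably at 2.33% each and surpass intact embryos in contrast and lamellae per embryo. Dose probably helps the contrast, although milling and hardware may explain much of that difference.

We will therefore use KSOM with 1.75% each for 3 minutes, then 2.33% each for another 3. Cells will be spread apart, blotted for 6 seconds, plunged within about 10 minutes of starting dissociation and milled automatically.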